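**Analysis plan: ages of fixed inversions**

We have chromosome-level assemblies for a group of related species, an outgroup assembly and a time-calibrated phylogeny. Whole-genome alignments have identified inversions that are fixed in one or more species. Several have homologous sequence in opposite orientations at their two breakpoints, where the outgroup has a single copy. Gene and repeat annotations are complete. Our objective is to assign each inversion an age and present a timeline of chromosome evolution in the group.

**Step 1. We will bracket every inversion from its species distribution before examining copy divergence.** The bracket will run from the carriers' common ancestor back to their split from the nearest noncarriers. For a single carrier species, it will span the terminal branch.

This takes priority because breakpoint copies have two possible origins. Staggered-break repair creates them with the inversion. Alternatively, an inversion splits an existing tandem pair and flips one member, so their divergence overstates its age. A single-copy outgroup fits both histories, and breaks between duplicates are too common to exclude by counting events.

**Step 2.** We will align both breakpoint regions, including noncoding DNA, against each other and the uninverted arrangement. Shared intergenic sequence with truncated or decayed genes will support staggered breaks. Complete genes, especially from tandem families, will flag possible prior duplication.

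**Step 3.** We will place each duplication on a gene tree containing neighboring paralogs and outgroup genes. Adjacent copies in a closer noncarrier will count as strong evidence that duplication came first.

**Step 4.** We will compute T = K/(2r), with uncertainty, from corrected divergence per site K and the per-lineage neutral rate r. We will use noncoding sites for duplicated segments and synonymous sites for intact genes, excluding transposon copies.

**Step 5.** The timeline will show T as the inversion's age only where it fits the bracket and the structure supports staggered breaks. Otherwise it will show the bracket, with older duplications plotted separately.

**Step 6.** Cases lacking both a bracket and structural evidence will be reported as "no older than approximately T."

We will note that continuing gene conversion can invalidate this bound and that ancestral polymorphism can put an origin before its bracket. Evidence on how often copy dates mislead is thin, so we will check each inversion individually and apply no correction factor.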